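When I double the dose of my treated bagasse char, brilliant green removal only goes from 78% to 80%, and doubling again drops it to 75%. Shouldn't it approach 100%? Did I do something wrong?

You probably did nothing wrong. Removal should normally climb with dose, and my best bet is that it does, but the char adds fine particles or colored leachate that you are reading as leftover dye. That background grows with dose, so apparent removal levels off and then falls. The differences between 75, 78 and 80% may be just scatter, but a plateau over a fourfold dose range is worth checking.

Shake each dose in dye-free solution, process it as usual, and read it at your measuring wavelength, normally about 625 nm. Read the samples at 750 to 800 nm too, where the dye barely absorbs, so a signal suggests particles. If the blanks rise with dose, subtract them, centrifuge harder, and prewash the char until the washings are clear. Test any filter on a standard first, because brilliant green sticks to many membranes. If your treatment used nitric acid and the blanks are brown, also compare a blank-subtracted sample spectrum with a standard at the same pH. Leached fragments may bind dye and shift its peak, which subtraction can't correct, so don't report removal from shifted samples.

The next suspect is pH, so measure it in each flask after shaking. An acid-treated char can lower the pH more at higher doses, which weakens uptake of this cationic dye. An alkaline char can instead fade the dye and exaggerate removal. If the pH varies by more than about half a unit, wash the char to a steady pH and run everything, including standards, in about 10 mM acetate buffer at pH 5 to 5.5.

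If the blanks are clean and the pH is steady, look for clumping or settling at the higher doses. Leave enough headspace for good mixing, and compare your usual contact time with 24 hours.

For the repeat, run triplicates with a dye-only control, and add a half and a quarter of your original dose. If those also give about 80%, you have probably hit a measurement floor, and a higher starting dye concentration will help. Expect uptake in mg per gram to fall as the dose rises, which is normal.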